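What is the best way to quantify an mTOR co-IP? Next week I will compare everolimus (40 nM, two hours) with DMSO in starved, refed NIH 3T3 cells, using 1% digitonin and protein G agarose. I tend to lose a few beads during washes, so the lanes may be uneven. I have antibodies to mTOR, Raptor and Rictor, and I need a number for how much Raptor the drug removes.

A quick Raptor-to-Rictor ratio would make the loss look too small. Rictor seems a handy correction for lost beads because everolimus is known as an mTORC1 inhibitor, but in your conditions the drug lowers recovery of both proteins. Purely as arithmetic, if both fell by the same fraction, that ratio would show no effect at all.

Correct for your uneven lanes with the protein you actually captured:

1. Measure unsaturated mTOR, Raptor and Rictor bands in every IP, and blot the inputs for all three.
2. Calculate Raptor/mTOR and Rictor/mTOR within each IP lane.
3. Divide each everolimus value by its refed DMSO counterpart. One minus the result is the fractional loss of recovery.
4. Assess signaling with phospho-S6 and phospho-AKT S473 on the inputs. Expect S6 phosphorylation to fall and AKT S473 to hold, despite the weaker Rictor band.

If mTOR and its partners all fade proportionally, check capture and extraction. If mTOR comes down well and both partners are weaker, keep the IP and report reduced recoverable association for each.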